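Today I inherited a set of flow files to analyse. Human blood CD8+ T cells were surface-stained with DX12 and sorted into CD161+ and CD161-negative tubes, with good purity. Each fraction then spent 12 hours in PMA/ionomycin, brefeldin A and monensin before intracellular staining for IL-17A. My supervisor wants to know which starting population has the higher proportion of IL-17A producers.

The obvious move is to compare IL-17A+ percentages between the tubes, and here that is right. I would worry if CD161 status came from a surface stain after PMA/ionomycin, when apparent internalization hides positive cells. That would call for adding DX12 with the cytokine antibodies after permeabilization. These cells were classified before activation, however, and losing surface CD161 later cannot change which tube they are in. I will divide live IL-17A+ cells by all live CD8+ T cells in each fraction and compare the fractions within donors.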